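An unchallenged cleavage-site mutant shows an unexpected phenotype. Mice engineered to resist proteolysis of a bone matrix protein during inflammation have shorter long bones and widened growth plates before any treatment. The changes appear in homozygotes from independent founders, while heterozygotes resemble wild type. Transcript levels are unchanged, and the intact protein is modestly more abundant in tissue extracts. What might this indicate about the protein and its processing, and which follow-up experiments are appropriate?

Most likely, the site is also cleaved during normal bone growth. Independent founders argue against off-target mutations, and more intact protein with unchanged transcript fits reduced turnover. The recessive pattern favors loss of a needed fragment or remodeling step, although accumulation above a threshold is possible. Alternatively, the substitution may impair folding or binding independently of cleavage.

1. Look for cleavage in untreated wild-type growth plates at one to three weeks, using terminal or neoepitope antibodies or targeted mass spectrometry. A fragment present there and absent in mutants is the quickest support. Microdissect and extract with guanidine, since whole-bone extracts can hide local differences.
2. Locate the defect with zone measurements, collagen X, EdU, TRAP, endomucin and micro-CT, using about six to eight mice per genotype and sex. An expanded hypertrophic zone with delayed vascular invasion suggests failed resorption, as in MMP9 or MMP13 deficiency.
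3. Compare secretion, matrix localization and partner binding. Intracellular retention or ER stress points toward misfolding, but normal results do not prove that the protein works.
4. Add the fragment to cultured metatarsals. Rescue supports a missing product, although failure does not exclude one.
5. Compare the mice with knockouts of the protein and, if known, its protease. Resembling the protease knockout suggests that cleavage is needed, while resembling the protein null could mean either structural damage or blockade of an essential cut.
6. If ambiguity remains, make a different cleavage-blocking substitution. If you changed several residues, try one conservative change that still blocks cutting, since it may preserve more function.

For the inflammation study, include untreated controls of each genotype, or induce the mutation in adults, because the skeletons already differ at baseline.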